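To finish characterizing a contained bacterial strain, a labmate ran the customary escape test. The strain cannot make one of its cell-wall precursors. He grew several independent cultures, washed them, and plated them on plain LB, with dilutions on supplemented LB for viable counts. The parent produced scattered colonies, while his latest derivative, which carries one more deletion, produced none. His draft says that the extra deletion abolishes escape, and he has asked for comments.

Empty LB plates show only that nothing formed a colony on LB. Cells that partly bypass the requirement can go unseen, probably because their weak walls rupture. With osmotic support, D-alanine escape in E. coli can be about tenfold higher, and a derivative may lose its lead over the parent. Few strains have been examined, so he must measure his own.

I would ask him to split each washed culture, parent included, between LB and brain-heart infusion agar containing a final 100 g/L sucrose and 5 mM magnesium sulfate. Both media need selective plates and supplemented plates. He should count until the numbers level off and verify colonies on their original selective medium, since moving them to LB could kill real escapees.

Each frequency is verified colonies divided by viable cells plated. Where nothing grows, the 95% upper bound is three divided by cells plated, which should replace the word "abolishes". The draft should compare strains within each medium, with confidence intervals, and judge containment by the worst value. Until then, it must say that the benefit may disappear under osmoprotection.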